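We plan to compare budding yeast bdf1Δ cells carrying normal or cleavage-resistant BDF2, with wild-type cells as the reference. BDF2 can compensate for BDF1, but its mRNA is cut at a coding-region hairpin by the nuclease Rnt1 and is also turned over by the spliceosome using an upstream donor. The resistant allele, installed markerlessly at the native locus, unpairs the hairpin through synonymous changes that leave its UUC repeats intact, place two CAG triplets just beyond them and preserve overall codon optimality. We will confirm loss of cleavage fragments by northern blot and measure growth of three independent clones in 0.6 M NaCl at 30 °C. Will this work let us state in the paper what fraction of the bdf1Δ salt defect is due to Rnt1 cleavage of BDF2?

Assigning a fraction to Rnt1 requires an allele that removes cleavage while leaving the other fates of BDF2 mRNA alone. Synonymous changes preserve the protein, matched codon optimality makes a large change in translation or codon-linked decay unlikely, and markerless replacement preserves the promoter and untranslated regions. Those concerns can be set aside.

Slow-growing bdf1Δ cells can accumulate suppressors during construction. However, independent suppressors would tend to make the three clones disagree, so the design offers reasonable protection there.

The spliceosome is a harder problem, because it also reads the edited RNA. A yeast acceptor is a pyrimidine followed by AG, favored by a preceding pyrimidine-rich stretch. UUC repeats followed by CAG supply exactly that, and unpairing the hairpin makes the region more accessible. A working donor already lies upstream. Given a usable branch point at a suitable distance, the edit could create an efficient acceptor, removing coding sequence and yielding a defective or rapidly degraded message. Transcripts saved from Rnt1 would then be lost through splicing instead.

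The northern blot would still show the cleavage fragments disappearing, and all three clones would agree because they share the edit. Yet intact mRNA might rise little or even fall. Weak rescue in salt would then be misread as a small Rnt1 contribution, when it actually reflected two opposing changes.

The present allele therefore cannot safely support a numerical fraction. New splicing is a substantial risk rather than a certainty, since branch point use is unknown. Redesign the synonymous changes to unpair the hairpin without introducing AG dinucleotides beyond the repeats. Then compare normal and redesigned alleles in 0.6 M NaCl by RT-PCR from upstream of the donor to beyond the hairpin, alongside full-length signal on the northern. If intact message rises without new junctions, the recovered share of the growth-rate gap to wild type is a defensible estimate for that condition.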